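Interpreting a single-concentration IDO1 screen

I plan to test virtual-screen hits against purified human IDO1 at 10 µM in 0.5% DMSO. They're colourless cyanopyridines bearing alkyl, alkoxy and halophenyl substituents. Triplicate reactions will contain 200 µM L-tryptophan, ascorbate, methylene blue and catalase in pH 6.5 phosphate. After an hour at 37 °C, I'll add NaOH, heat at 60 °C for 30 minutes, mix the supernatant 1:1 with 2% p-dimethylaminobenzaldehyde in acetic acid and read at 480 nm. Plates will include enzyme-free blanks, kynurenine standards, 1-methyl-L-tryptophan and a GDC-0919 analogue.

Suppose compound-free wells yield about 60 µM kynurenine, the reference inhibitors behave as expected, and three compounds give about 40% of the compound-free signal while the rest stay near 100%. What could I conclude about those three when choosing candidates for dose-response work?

Let's start with the size of the drop. We go from 60 µM kynurenine to about 24 µM, so we have 36 µM to explain with only 10 µM compound. Could the compounds be fooling the colour reaction? Even one-for-one trapping of kynurenine would leave about 83% of the signal, and the aldehyde reagent is present at tens of millimolar, far too much to deplete. These structures also lack an obvious group to react with either. They are colourless, and any colour formed on work-up would raise the reading. Optical or chemical interference is therefore a poor explanation.

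Could they lower turnover nonspecifically? Lipophilic compounds can aggregate, and IDO1 depends on the ascorbate and methylene blue system to stay reduced. However, these aren't obvious redox cyclers, catalase removes peroxide, and the inactive compounds argue against a general effect of the series. Aggregation remains possible for an individual hit, but we can check it during follow-up.

So we can conclude that these three reduce IDO1 product formation by about 60% at 10 µM under these conditions, and we should take all three into dose-response work. With an ordinary curve, we'd roughly expect IC50 values near 7 µM, so a range of about 0.1 to 100 µM makes sense, solubility permitting. We can include a little non-ionic detergent in a parallel run and a kynurenine spike at the top concentrations, where interference has more room to matter. We can't yet rank the three or assign a binding mechanism.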